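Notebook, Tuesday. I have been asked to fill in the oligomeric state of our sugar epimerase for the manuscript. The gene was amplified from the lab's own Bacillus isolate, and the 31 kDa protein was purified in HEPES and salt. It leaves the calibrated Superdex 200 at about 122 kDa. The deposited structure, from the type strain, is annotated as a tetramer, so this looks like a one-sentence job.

Our gene and the crystal come from different strains. One extra cysteine could change the assembly, and a compact or dissociating hexamer can elute like a tetramer, so the agreement settles little. I will align our actual sequence with the deposited one and run SDS-PAGE with and without reductant. Then I will measure shape-independent masses by mass photometry and native mass spectrometry at several concentrations, overlapping where possible, and repeat with and without DTT if disulfide-linked dimers appear. Until then, I will write "apparent mass 122 kDa, stoichiometry provisional."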